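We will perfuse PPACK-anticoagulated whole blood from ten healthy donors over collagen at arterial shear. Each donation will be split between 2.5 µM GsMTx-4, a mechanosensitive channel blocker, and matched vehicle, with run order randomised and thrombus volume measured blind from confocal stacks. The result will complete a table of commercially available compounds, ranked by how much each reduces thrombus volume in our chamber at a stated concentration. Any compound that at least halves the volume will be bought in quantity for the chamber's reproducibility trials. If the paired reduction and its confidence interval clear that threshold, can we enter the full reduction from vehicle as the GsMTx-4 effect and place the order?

The table records how much a purchasable compound reduces thrombus volume in this chamber at a stated concentration, so each possible problem has to be judged against that claim.

After addition to blood, some GsMTx-4 may bind to tubing, plasma proteins or red cell membranes, since it is an amphipathic peptide that partitions into lipid. The free concentration could therefore be below 2.5 µM. However, the entry refers to the concentration added, and the same losses should recur in the reproducibility trials.

The peptide that reaches cells may act on several mechanosensitive channels or alter membrane behaviour more generally. It could also act partly through red cells rather than directly on platelets. That would complicate attributing the reduction to platelet Piezo1, but every such route is still an effect of the compound. Likewise, smaller thrombi could reflect weaker adhesion, slower growth or more fragments washing downstream, all of which legitimately reduce the volume retained. PPACK removes thrombin's contribution, which limits extrapolation to clotting blood but is simply one of the chamber's conditions.

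At the measurement stage, splitting each donation controls for donor differences, and matched vehicle accounts for solvent and dilution. Randomised order prevents ageing of the blood from systematically favouring either arm, while blinding protects the image analysis. Selecting winners from a table can slightly flatter their estimates, but requiring the confidence interval to clear the threshold makes a mistaken purchase unlikely.

None of these risks undermines the intended use, and confidence in that reading is high. If the paired reduction and its interval clear one half, enter the full reduction from vehicle as the effect of 2.5 µM GsMTx-4 and place the order.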